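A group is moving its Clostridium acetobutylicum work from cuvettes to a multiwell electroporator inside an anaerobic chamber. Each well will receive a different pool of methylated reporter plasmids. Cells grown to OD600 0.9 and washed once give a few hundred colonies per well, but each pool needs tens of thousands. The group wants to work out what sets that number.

Harvest at OD600 0.2–0.25. To see why, write colonies = efficiency × micrograms of DNA × fraction plated. Small wells limit DNA, and the fraction cannot exceed one, so efficiency must rise. Younger cells may admit DNA more readily. Since cell number is proportional to density times volume, harvesting at roughly one-fifth the density requires about five times more culture. Wash twice in cold anaerobic sucrose-phosphate buffer and resuspend in 1/200 of the culture volume. Gains can reach orders of magnitude, but laboratories report mixed results, so compare both preparations on your instrument with equal recovery times.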